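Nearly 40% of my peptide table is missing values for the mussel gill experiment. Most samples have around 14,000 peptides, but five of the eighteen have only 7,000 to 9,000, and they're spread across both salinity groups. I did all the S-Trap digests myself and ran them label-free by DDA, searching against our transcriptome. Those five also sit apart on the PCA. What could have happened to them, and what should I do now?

My best bet is that less usable peptide reached the column in those five, through uneven S-Trap recovery or digestion. DDA then misses the weaker peptides, which can explain the PCA separation too. Some missingness is normal, so recalculate it for the good thirteen.

First compare chromatograms and check injection order and digest batch. A normal pattern at lower intensity suggests underloading or losses. Measure the digests with a peptide assay and reinject equal amounts. If recovery was poor, suspect incomplete acidification or viscous mucus and DNA clogging the trap. Strong signal with more missed cleavages points to poor digestion, which calls for fresh trypsin.

If the five ran consecutively, or show spray dropouts or shifted retention, suspect the LC-MS and reinject after a good QC standard. Repeating peaks 44 Da apart indicate PEG contamination, best fixed by preparing them again. If the runs look healthy but identify poorly, try an error-tolerant search, since cryptic Mytilus species or hybrids can match your transcriptome badly.

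The quickest test is to reinject two poor samples and one good one at equal measured loads. If they stay poor, redigest all five alongside two good controls. Use 50 to 100 µg protein in 5% SDS, sonicate and clarify, then reduce and alkylate. Acidify as specified for your column, add six to seven volumes of binding buffer, and load everything, including the precipitate. Wash four times and digest overnight at 37 °C with 1:10 trypsin, keeping the trap from drying.

Then search everything together with match between runs and analyse at protein level, keeping proteins seen in about 70% of at least one group. Avoid filling those five with imputed low values, which can manufacture differences. If they cannot be rescued, exclude them on a stated QC criterion and check your conclusions with and without them. With the failures spread across both groups, you should still have a usable comparison.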